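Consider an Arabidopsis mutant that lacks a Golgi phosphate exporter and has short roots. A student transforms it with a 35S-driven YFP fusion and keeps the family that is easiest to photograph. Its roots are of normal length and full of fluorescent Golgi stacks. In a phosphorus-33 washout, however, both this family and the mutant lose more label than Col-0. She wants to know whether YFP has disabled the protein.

**Does the washout show that the fusion is inactive?**

No. Overproduction can mimic the mutant's efflux despite rescued roots, probably because a faint fraction of active protein reaches the cell surface.

**Which plants would answer her question?**

She needs two or more native-promoter lines with near-normal transcript levels, assayed beside Col-0 and the mutant. Efflux matching Col-0 shows that the fusion works.

**How should she study the 35S construct?**

She should test it separately in wild type against empty vector. Extra efflux there is a gain of function, because nothing needed rescuing.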